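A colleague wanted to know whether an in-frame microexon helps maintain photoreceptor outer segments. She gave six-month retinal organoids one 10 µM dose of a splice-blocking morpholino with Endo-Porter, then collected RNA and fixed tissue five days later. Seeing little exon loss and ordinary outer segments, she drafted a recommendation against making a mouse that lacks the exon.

The recommendation is premature, because the exon has hardly been removed yet. In mature organoids, skipping can grow for weeks, approaching a third of transcripts after a month, or exceeding half with weekly treatment. She should repeat 10 µM weekly for four weeks alongside age-matched control-oligo cultures, and measure outer segments then. Stronger doses risk toxicity from around 25 µM. Support for this timing is narrow, so she should track 100 × skipped / (skipped + full-length) each week. Normal morphology becomes informative only once skipping is substantial.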